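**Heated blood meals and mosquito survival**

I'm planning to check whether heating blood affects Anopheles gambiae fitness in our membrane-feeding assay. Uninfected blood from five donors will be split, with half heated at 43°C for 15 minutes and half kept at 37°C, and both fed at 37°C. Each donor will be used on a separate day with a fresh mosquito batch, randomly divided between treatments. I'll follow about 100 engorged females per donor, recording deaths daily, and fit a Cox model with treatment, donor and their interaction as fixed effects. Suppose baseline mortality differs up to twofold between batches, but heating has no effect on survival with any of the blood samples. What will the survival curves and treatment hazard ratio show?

I have about 500 females, or 50 per treatment per donor. If I follow nearly all of them to death, the standard error of the log hazard ratio is roughly the square root of 4/100, or 0.2, within a donor, and about 0.09 overall. Daily scoring is fine against lifespans of a few weeks, with the usual handling of ties.

Could the twofold batch variation masquerade as a heating effect? It amounts to about 0.7 on the log hazard scale, much larger than my overall error. But each batch supplies both arms, so that difference cancels within comparisons and is absorbed by the donor term. I cannot separate donor from batch or day, but I do not need to for this question.

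I also wonder whether treating donor as fixed understates the uncertainty. That would matter if the heating effect varied between donors and I wanted to generalize beyond these five. A between-donor standard deviation of roughly 0.2 in the log hazard ratio would double the variance of my average. Here the effect is zero for every sample, so that extra variance is zero, and a random donor effect would give practically the same answer.

With the interaction included, I do need to read the right coefficient. Under default coding, the treatment term describes only the reference donor, so I would use an average contrast across donors for the overall effect.

I expect the heated and control curves to overlap within each donor, apart from sampling noise, while the five pairs separate according to batch mortality. The pooled treatment curves should also overlap. The overall hazard ratio should be near 1, with a rough 95% interval of 0.84 to 1.19 if centred there, and no real interaction. Individual donor estimates may wander between about 0.7 and 1.5, and substantial censoring would widen these ranges.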